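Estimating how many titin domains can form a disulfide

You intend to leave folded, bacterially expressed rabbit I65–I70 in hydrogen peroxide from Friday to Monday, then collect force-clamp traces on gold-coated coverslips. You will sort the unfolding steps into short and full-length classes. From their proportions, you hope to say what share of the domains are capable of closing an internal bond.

Likely error: A quick count would suggest that few of these domains can form disulfides, when most can. Their buried cysteines stay largely reduced through a whole weekend in peroxide alone.

Cause: This is unsettled. The fold might exclude peroxide, or the hydrophobic core might keep the thiols unreactive.

Remedy: Replace the weekend soak with one night at room temperature in 0.3% hydrogen peroxide and 1 mM CuCl₂, using buffer free of chelators and reductants. Free the terminal cysteines for gold with 20 mM TCEP on ice for 30–60 minutes, accepting that some internal bonds may go too. Follow with size exclusion, and look for oxidative damage by checking intact mass and aggregation.

Counting: Hold near 170 pN until reduced domains have had time to open. Divide shortened steps by total unfolding steps, ignoring delayed rearrangement events. Expect a majority to be short.

Interpretation: This treatment gives no detectable bond between strands F and G, and muscle may use different pairings. Use the copper-treated sample, and report its fraction as the yield under these conditions.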